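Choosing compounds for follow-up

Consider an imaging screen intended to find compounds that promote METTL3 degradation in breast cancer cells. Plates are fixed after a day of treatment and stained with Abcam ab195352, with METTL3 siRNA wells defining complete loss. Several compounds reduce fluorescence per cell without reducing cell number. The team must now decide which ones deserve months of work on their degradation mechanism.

Before ranking degraders, establish that the protein has actually disappeared. In immunofluorescence, ab195352 reports nuclear METTL3 and overlooks most cytoplasmic METTL3. A compound that merely moves the protein out of the nucleus can therefore score as a degrader. The siRNA wells offer no protection, because they test only whether the observed signal belongs to METTL3.

Retest the hits using Proteintech 15073-1-AP, at a dilution that distinguishes depleted from control cells in both compartments. Include a relocalization control, such as 24 hours in 5 mM aspirin plus 3 mM nicotinamide. Verify its cytoplasmic gain by fractionation with purity markers and, where practical, by staining tagged METTL3. These checks matter because the evidence for the antibodies' differing behavior has only one laboratory as its source.

Next, measure each compartment separately and blot whole-cell lysates, for which ab195352 remains suitable. Dimmer nuclei with brighter cytoplasm and unchanged total protein indicate redistribution. Compounds that lower total protein can advance to tests of turnover. Reprocessing the original images cannot make this distinction, since the cytoplasmic signal was never recorded.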